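The primers HepF300 and HepR900 were designed to find Hepatozoon in reptile blood. When certain related parasites share the host, however, the primers copy those more readily. The resulting sequence looks like a single infection, and Hepatozoon is missed.

RNA engineers can lose their quarry too. One way of selecting molecular switches begins by pairing candidates with an anchored strand. Molecules whose folds hide the pairing site are rinsed off, sometimes including the strongest switch. The chemistry differs, but each time an early preference limits all later discovery.

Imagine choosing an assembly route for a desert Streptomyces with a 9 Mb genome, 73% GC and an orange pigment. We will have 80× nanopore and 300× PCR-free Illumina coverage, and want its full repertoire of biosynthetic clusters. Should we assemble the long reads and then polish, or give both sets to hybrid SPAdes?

The routes differ in which sample sets the limits, and material scarce at the outset tends to stay missing. SPAdes starts from a short-read graph, which filters the genome much as the primers and anchor filter their mixtures. Long reads mainly resolve that graph. At extreme GC, probably because the library represents some regions poorly, whole clusters can disappear, making the strain look less gifted than it is.

Losses can exceed a tenth of the genome, although evidence is thin and other laboratories report nearly complete hybrids at 30–68% GC. Take the first route, with Canu and then Pilon, and build the hybrid as a check. Align them at the nucleotide level, discounting contaminants and duplicated ends. Annotate both, and consult the raw long reads before declaring any cluster absent.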